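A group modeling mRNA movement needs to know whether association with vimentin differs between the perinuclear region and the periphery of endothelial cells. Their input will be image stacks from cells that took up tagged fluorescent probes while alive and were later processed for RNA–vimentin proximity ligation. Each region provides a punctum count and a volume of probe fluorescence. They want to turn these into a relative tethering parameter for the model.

A punctum requires a probe near vimentin, antibodies bound to both, and successful ligation and amplification. Write the expected count as N = V(ce + b), where V is probe volume, c is contacts per probe volume, e is detection efficiency and b is background. Then N/V = ce + b. As e falls, counts become sparse, and with equal backgrounds the ratio between regions drifts toward one.

Ordinary staining reports each partner separately, so it cannot establish e. Paraformaldehyde, in PBS or cytoskeletal buffer, can reduce the ligation yield while both channels look normal. Crosslinking might obstruct the antibodies or enzymes, although that is untested.

The usual reason to accept paraformaldehyde is to protect V. Here, however, the probes have already hybridized, and methanol causes no detectable drop in their signal. It follows that fixation should be chosen to raise e for the protein.

After 15 minutes of recovery in medium, apply methanol for 10 minutes and acetone for 2 minutes, customarily at −20 °C. The gain is not established for every antibody or cell type. Compare N/V under both fixatives, estimating b with untagged probes and checking V and filament structure, before fitting the parameter.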